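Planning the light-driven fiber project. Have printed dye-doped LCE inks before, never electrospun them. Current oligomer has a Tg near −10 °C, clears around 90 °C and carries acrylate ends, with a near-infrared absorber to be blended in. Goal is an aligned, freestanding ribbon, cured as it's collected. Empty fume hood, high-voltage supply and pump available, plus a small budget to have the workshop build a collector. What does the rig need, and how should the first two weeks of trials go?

Spend the budget on a grounded, variable-speed drum about 10 cm across, balanced and guarded for 2,000 rpm. Ask for a 1 to 2 cm collecting track made of spaced crosswires, so the ribbon lifts off. You also need a 365 nm LED giving roughly 100 mW/cm² at the drum, and an interlocked, UV-blocking box with a nitrogen inlet, vented into the hood. Your oligomer flows at room temperature, so it must gel as it lands, and oxygen inhibits thin fibers far more than printed filaments. Add an infrared lamp, isolated from solvent vapor, to warm the track, since faster curing can outweigh the extra flow and relaxation.

Use days 1 to 3 to find a spinnable solution without absorber. Start at 25 wt% solids in 3:1 THF/DMF, with high molecular weight PMMA as a tenth of the solids and 2% photoinitiator. Try 15 kV, 15 cm and 0.5 mL/h, adding carrier if it beads.

On days 4 to 7, add UV with the needle shaded, aiming for distinct fibers that survive a solvent dip. Start with the track near 50 °C and compare with an unheated run, as warmth may help less under nitrogen. If they keep fusing under nitrogen, lower the flow, then try a multifunctional acrylate.

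In week two, sweep 3 to 10 m/s, check alignment between crossed polarizers, and confirm that a lightly loaded, post-cured ribbon contracts reversibly on heating. Only then add 0.1 to 0.5% absorber, since it can compete for UV, bleach or overheat the fibers under the infrared lamp. If it spoils the cure, swell it in or coat it on afterward.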